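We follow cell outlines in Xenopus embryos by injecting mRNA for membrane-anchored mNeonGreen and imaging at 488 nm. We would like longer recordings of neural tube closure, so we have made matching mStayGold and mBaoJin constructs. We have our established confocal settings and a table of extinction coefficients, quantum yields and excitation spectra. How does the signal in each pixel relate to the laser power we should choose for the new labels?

Below saturation, background-subtracted green signal is G = k × P × b × f × D. Here k describes the instrument, P is power, b is molecular brightness at your wavelengths, D is delivered mRNA, and f is fluorescent protein present per unit mRNA.

Your table supplies only b. Folding, maturation and persistence enter through f, which no guessed discount can reliably replace. In day-old zebrafish expressing membrane-targeted, codon-optimised mRNA, mStayGold merely equals mNeonGreen, StayGold-E138D gives about half the signal, and mBaoJin also falls short. Their benefit is slower bleaching. Frogs may rank them differently, so measure the product b × f.

Co-inject identically tagged mScarlet3 mRNA, keeping codon optimisation consistent. Its background-subtracted signal R also scales with D, so G/R cancels delivery. At fixed settings, average G/R over three fields in each of about 20 embryos per construct, at your working stage and temperature.

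Dividing by the standard cancels the remaining constants, giving B = mean candidate ratio / mean mNeonGreen ratio. Equal signal therefore requires P(new) = P(old) / B. Confirm that this restores your usual raw intensity.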